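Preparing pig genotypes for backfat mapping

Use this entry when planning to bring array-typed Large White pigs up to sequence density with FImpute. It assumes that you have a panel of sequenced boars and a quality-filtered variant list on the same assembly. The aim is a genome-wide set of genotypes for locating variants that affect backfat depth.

Imputation can fail over just a few megabases. In sheep, such a stretch can stop FImpute for a whole chromosome or come out badly from a finished run, so watch for both in pigs.

1. Try every chromosome uncut. Sheep coordinates do not transfer, and odd variant density need not stop a job.

2. After an abort, pick a block to leave out and rerun. One that Minimac3 imputes poorly is a fair first hunch.

3. Restore it and rerun without another block containing just as many variants. This shows whether merely shrinking the job is enough.

4. Exclude the first block, recording it as unimputed, only when its removal alone rescues the run. Any other outcome calls for checking memory, input files and other regions.

5. Cross-validate in five folds, removing each fold of boars from the reference and hiding their non-array genotypes. Correlate hidden with imputed calls per variant and average in adjoining 1-Mb windows, because chromosome means obscure local damage.

6. Flag conspicuously low windows, using 0.7 as a rule of thumb. Keep them in the backfat scan, and treat their peaks as provisional.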